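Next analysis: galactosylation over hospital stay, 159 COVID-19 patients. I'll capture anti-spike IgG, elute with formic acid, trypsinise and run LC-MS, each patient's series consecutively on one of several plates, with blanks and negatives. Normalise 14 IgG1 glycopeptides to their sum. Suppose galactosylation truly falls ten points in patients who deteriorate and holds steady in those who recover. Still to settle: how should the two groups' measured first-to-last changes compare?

Following the antibody from plasma, the first place its profile could change is capture. A little bulk IgG may come along, and that matters most in early samples with little anti-spike antibody. If it made up 5% of the captured material and differed by 15 points in galactosylation, it would shift the result by less than one point. Hiding a ten-point fall would take heavy contamination, which should show up as signal close to your negatives. Use each patient's first sample that is clearly above that background. Incomplete capture matters little, since binding is through the Fab and is largely indifferent to Fc galactose.

Next come elution, digestion and ionisation. Formic acid can remove some sialic acid, particularly with heat, but that leaves the underlying galactose in place, so a trait that counts both sialylated and unsialylated forms is preserved. The glycoforms share a peptide backbone, so losses during digestion and handling largely cancel on normalisation. Unequal ionisation, a little in-source fragmentation and minor glycoforms outside your 14 could slightly rescale the change, but they shouldn't erase it or create one in a stable profile.

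Finally, running a series in chronological order aligns instrument drift with hospital time. However, drift would have to change ratios between closely related glycopeptides by several points within a few injections, and do so preferentially in deteriorating patients, to distort the comparison. That is implausible. Keeping each series together also means that plate offsets largely subtract out of the within-patient change.

You should measure a first-to-last fall of about ten percentage points in patients who deteriorate and about zero in those who recover, giving a difference in change of roughly ten points. The workflow should recover that contrast in anti-spike IgG1 Fc galactosylation as planned.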